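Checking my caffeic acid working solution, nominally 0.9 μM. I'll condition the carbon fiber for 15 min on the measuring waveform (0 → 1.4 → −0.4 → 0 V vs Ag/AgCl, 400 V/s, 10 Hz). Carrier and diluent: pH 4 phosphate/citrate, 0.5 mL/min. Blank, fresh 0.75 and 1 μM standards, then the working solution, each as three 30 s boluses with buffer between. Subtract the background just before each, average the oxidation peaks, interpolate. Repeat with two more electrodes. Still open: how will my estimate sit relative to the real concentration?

Let's imagine we get the wrong concentration despite a clean blank and three agreeing electrodes. What would they all share? The working solution always comes last, so a steady change in sensitivity would look like a concentration difference. Caffeic acid adsorbs to carbon, and its quinone can form deposits, so fouling could make us read low.

How much would we need? The sample comes about four injections after the effective calibration point, so a 10% error takes roughly 2.5% loss per injection. That would show as a downward trend within our triplicates, and the conditions argue against it. We have only micromolar analyte, pH 4 slows the quinone's side reactions, and the sweep to −0.4 V reduces it back. Scanning to 1.4 V continually renews the carbon surface, while conditioning on the same waveform gets most of the initial change out of the way. Buffer intervals allow desorption, provided we let the signal return to baseline before taking the next background.

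We could also be misled by curvature, since two standards cannot reveal adsorption beginning to saturate. But our bracket is narrow. Even with half-saturation at 1 μM, linear interpolation would turn a true 0.90 μM into about 0.91 μM, which hardly matters. Standards and sample share the same buffer, flow and exposure time, and calibrating each electrode separately cancels differences between fibers.

So we should land close to the real concentration, with no appreciable bias in either direction. As a rough estimate, we can expect agreement within several percent, limited by standard preparation and injection repeatability. If the working solution really is 0.9 μM, its peak should fall about 60% of the way from the 0.75 μM peak to the 1 μM peak, and we can run the plan as written.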